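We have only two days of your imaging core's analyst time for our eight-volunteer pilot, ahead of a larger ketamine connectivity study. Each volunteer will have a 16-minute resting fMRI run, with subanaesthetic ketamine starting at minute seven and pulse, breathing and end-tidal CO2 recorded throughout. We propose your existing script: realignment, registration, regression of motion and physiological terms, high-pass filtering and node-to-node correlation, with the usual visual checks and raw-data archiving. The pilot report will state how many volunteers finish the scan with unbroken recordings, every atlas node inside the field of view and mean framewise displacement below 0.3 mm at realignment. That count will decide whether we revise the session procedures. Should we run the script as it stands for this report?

Let's see what the script would do to these runs. The high-pass filter catches my eye, because ketamine starts at minute seven and may produce a slow, sustained signal change. The filter would remove much of that along with scanner drift. The regression has a similar side effect, since ketamine can alter pulse, breathing and CO2, and removing those terms could remove drug-related neural signal too. And if the correlation spans the whole run, it mixes baseline with infusion.

Those would all matter for estimating a ketamine effect, but do they reach your count? Finishing the scan with unbroken recordings is established from the acquired data. Framewise displacement comes from realignment, before regression or filtering. Coverage depends on the field of view and registration. So none of your criteria uses the filtered signals or the correlations.

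What about the two steps you do rely on? Realignment can read breathing-related field shifts as head movement, which might nudge someone over 0.3 mm. Still, your criterion is defined as displacement at realignment, so that is the number you intend to report. A whole-run mean can also dilute a restless spell after dosing, but you aren't claiming that every minute was still. Registration could misplace the atlas and make an edge node look covered, and that is something the visual checks are there to catch.

Could we lose anything for the larger study? The raw data are archived, so the filtering and regression can be redone when the connectivity analysis is designed. Rewriting them now would eat into your two days without changing whether any of the eight volunteers passes.

So yes, run the script as it stands and use the count to decide on the session procedures.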